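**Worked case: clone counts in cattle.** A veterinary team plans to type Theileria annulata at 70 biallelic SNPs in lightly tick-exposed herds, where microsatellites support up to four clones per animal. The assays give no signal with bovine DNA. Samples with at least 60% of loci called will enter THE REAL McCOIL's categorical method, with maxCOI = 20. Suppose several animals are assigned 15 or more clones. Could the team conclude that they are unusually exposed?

Host DNA is the obvious worry, but these assays do not detect it.

Notice instead that the striking values would lie in a region opened up by a software setting and unsupported by other evidence. A model estimating many things from incomplete records can sometimes land in such a region without the records pointing there. Interdependent estimates and an unsettled search are both possible reasons.

The poorly called cattle samples could therefore be overcounted, sending the team after tick hotspots that do not exist.

The conclusion must wait. In simulated low-transmission malaria, a generous maxCOI can yield very high estimates for single clones with no heterozygous calls, especially those with many missing or minor-allele calls. Whether Theileria data behave likewise needs checking.

For each flagged animal, compare observed heterozygosity with that expected from m unrelated clones: the average of 1 − p^m − (1 − p)^m over called loci, where p is allele frequency. Fifteen clones should make most loci with common alleles heterozygous. Refit with maxCOI = 4 and M0 within it, then vary both. Reject high counts in homozygous samples, and raise the cap where heterozygosity supports more clones.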